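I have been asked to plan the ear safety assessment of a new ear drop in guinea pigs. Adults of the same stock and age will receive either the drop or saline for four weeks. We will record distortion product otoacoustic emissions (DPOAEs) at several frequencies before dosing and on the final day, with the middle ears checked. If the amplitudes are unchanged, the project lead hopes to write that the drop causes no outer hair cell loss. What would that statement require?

"No cell loss" is an anatomical claim, and my recordings would only add up activity across part of the cochlea. The warning I have in mind comes from aging mice with good hearing and gradual apical loss. Their emissions can remain close to youthful with something like half to three quarters of the outer hair cells absent at the nominal place, and the reason hasn't been established. I don't know whether dosed guinea pigs could hide loss like that, so I'll treat it as a possibility and look at the tissue.

After the final recording, I'll have the tested cochleae from both groups fixed. This is the step I can't make up later. The animals' endpoint is already the natural time for it, and processing should add a few days.

For labeling, I'll try anti-myosin VI at 5 μg/mL with phalloidin at 4 units/mL, confirming on control ears that this mouse recipe works. I'll choose sites from a guinea pig frequency map, matching each test tone and including both ends of the cochlea. I won't let one intact region speak for the rest.

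Within a 100 μm length at every site, I'll score inner and outer hair cells separately. My reference will be the matched saline animals, so percent survival = 100 × treated count / mean saline count at that site. I'll then compare this with the amplitude change at the corresponding frequency. Missing cells will count as a finding however good the emission is, though cells that are present aren't necessarily working.

Before using DPOAEs alone for future formulations, I'd record about five control animals and five with expected loss, at usual and lower levels, and count those ears. The benefit of lower levels is unproven. If the measures decline together, screening with occasional counts is reasonable. If counts alone decline, histology stays. If neither declines, I've learned nothing about sensitivity.

I'll sign off on cell preservation only if the counts support it. Without counts, we report unchanged emissions and say that substantial loss cannot be excluded.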